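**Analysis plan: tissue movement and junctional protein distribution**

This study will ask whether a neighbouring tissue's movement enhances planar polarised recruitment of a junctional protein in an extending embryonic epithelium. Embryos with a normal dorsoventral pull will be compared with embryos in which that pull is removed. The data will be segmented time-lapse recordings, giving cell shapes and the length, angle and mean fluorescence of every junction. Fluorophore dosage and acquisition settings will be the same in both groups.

**Rationale.** Pulling can reorient enriched junctions towards a body axis and so increase polarity scored along it, although no protein has been added. Conclusions about recruitment will therefore rest on single-cell unprojected amplitude.

**Preparation.** Recordings will be synchronised at extension onset, and staging will be verified against an event that the perturbation leaves alone. We will chart cell elongation and the orientations of cells and junctions to identify periods when geometry differs between groups.

**Primary outcomes.** At every time point, each cell's junction intensities will be modelled as I(θ) = m + a·cos2θ + b·sin2θ, with θ defined relative to the anteroposterior axis. Amplitude will be A = √(a² + b²). Coefficients will never be averaged beforehand, as that would make disordered tissue appear weakly polarised. We will compare A and dA/dt over time, with the embryo as the unit of replication, and will also report mean junctional density.

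**Secondary outcomes.** Alignment will be assessed as |δ|, where δ = ½·atan2(−b, −a) is the offset of enriched junctions from the dorsoventral axis. The projection A·cos2δ will describe how much polarity is axial. Differences that arise only after projection will be interpreted as alignment.

**Validation.** Because noise biases amplitude upwards, a floor will be estimated for each group by permuting intensities among the junctions of individual cells. For junctions parallel to the pull, we will relate the rate of intensity change to the rate of lengthening. Faster density gain during stretch than in unstretched controls of equal stage will count as support for enrichment. Matching density will be taken to suggest compensated dilution.

**Reporting.** Existing evidence is sparse and laboratories differ, so the analyst must complete this validation before accepting either explanation for this tissue. All contrasts will carry confidence intervals, and a non-significant difference will not be presented as proof that mechanosensitivity is absent.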